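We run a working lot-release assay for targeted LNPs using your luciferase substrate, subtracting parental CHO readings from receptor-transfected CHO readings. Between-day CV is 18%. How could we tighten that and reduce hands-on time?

I'd start with thaw-and-use cells and reporting potency relative to a reference LNP lot on every plate, if you don't already. The first removes routine culture and passage drift, while the second cancels much of the daily variation.

1. Freeze large, single-use banks of both lines, and fix seeding density, recovery time and dosing time.
2. Run reference and samples as roughly eight-point dilution series, fit four-parameter curves, and check parallelism. Use single-use reference aliquots with established storage stability.
3. Reanalyze old runs without the parental subtraction, which adds noise from a second measurement. If precision improves, consider keeping parental cells as a specificity check at one or two doses. Keep the subtraction if it cancels shared variation.
4. Use an add-and-read reagent format if you currently wash and lyse separately. Bring plates and reagent to room temperature, and fix the delay before reading.
5. Prepare dilutions in a master plate, dispense with an electronic multichannel, and reserve one serum lot, since serum ApoE affects LNP uptake.

Check your existing data first: tight replicates with shifting daily means favor the reference and cell banks, while scattered replicates point to dispensing or edge effects. A CV of 10 to 15% is a reasonable goal. Bridge any changes under change control, including a degraded lot to show that the assay still fails it.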